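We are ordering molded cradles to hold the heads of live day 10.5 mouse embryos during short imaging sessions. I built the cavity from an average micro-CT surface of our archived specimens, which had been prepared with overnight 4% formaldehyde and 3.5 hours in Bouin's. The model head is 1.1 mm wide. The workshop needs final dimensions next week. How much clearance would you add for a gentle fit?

Correct the head model before choosing clearance, or the live embryos probably won't fit. Expect that preparation to have left only about three quarters of the original linear size. Even the familiar 10–20% shrinkage allowance would leave the cavity tight.

1. Divide model coordinates by 0.735, which means scaling to about 136%. Simply adding back the percentage lost is insufficient, and the factor is already linear.
2. Record the provisional width as 1.1/0.735, or about 1.5 mm, and add clearance to that.
3. Before ordering, photograph freshly dissected, stage-matched heads submerged, and compare their widths and outlines with the enlarged model. The factor has limited support, and other groups' findings are inconsistent. It also describes overall centroid size, so width may behave differently.
4. Try one prototype, because enlargement preserves any distortion Bouin's introduced.

If you need a new template, start with 4% formaldehyde plus 5% glutaraldehyde overnight and an hour in iodinated contrast agent. Such mixtures generally lose under a tenth of linear size. The 1% glutaraldehyde version keeps size better, but can deform more during scanning in air.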